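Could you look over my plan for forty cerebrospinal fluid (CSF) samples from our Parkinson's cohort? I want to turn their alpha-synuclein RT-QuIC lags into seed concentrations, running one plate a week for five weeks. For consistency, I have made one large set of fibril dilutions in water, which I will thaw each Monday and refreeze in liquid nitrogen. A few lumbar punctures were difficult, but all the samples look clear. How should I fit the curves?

Change the standards before fitting anything. Fibrils frozen in water can become markedly faster seeds by the first Monday and faster again by the fifth, particularly in your weakest tubes. Identical samples would appear to contain less seed as the weeks passed. Fibrils diluted in CSF do not obviously drift this way.

Divide concentrated stock into single-use portions and build each week's series in one pool of seed-negative CSF. Beforehand, put the same spike into water and several individual donors' negative CSF. Some laboratories see acceleration in CSF and others strong inhibition, so you need your own direction and spread. Allow time for the slowest donor, and present patient comparisons as approximate.

The freezing behaviour is not established for every preparation. Check yours by running both diluents after zero, one and five cycles, with replicates and unseeded wells, on three separate occasions.

Then score lags blind, fit lag = a − b × log10(concentration) where it is linear, and solve for each sample. Get the red cell counts too, because invisible blood can add hours and lower your estimates.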